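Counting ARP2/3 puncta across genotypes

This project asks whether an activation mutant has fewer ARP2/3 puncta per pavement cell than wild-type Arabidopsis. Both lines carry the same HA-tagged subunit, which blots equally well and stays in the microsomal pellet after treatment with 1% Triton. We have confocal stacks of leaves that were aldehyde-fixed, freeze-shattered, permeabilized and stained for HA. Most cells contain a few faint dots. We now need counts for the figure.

The natural first move is to threshold the existing stacks. However, ARP2/3 can wash out of aldehyde-fixed cells despite resisting Triton in microsomes, so you might count only remnants. Prepare new leaves.

1. Soak them for 20 minutes at room temperature in PEM buffer with 0.05% Triton and 400 µM freshly diluted MBS, an amine-to-thiol crosslinker. This matters most, because it anchors the complex. Saponin is an untested substitute.
2. Fix for an hour in PEM with 200 µM MBS, 0.05% Triton, 2% formaldehyde and 0.5% glutaraldehyde, so anchoring continues. Exclude Tris, glycine and thiols, which consume MBS.
3. Wash, shatter and permeabilize in 0.1% Triton, which is now tolerated.
4. Stain HA and actin together, because uncracked cells would otherwise score as zeros.
5. Image untagged and MBS-free controls at matching settings, since the evidence for MBS is only qualitative.
6. Inspect actin before counting, because it can be poorly preserved in activation mutants.

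Do not equate counts with nucleation activity, since puncta persist when activation is disrupted.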